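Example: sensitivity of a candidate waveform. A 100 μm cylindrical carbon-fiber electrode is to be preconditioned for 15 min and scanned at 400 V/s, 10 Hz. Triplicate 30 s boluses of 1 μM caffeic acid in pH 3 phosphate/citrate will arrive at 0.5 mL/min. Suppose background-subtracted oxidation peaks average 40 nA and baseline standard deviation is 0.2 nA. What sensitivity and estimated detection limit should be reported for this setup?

Sensitivity is peak current divided by concentration, so 40 nA at 1 μM gives 40 nA/μM. Three times the baseline standard deviation is 0.6 nA, which corresponds to 0.015 μM at that sensitivity.

One consideration is whether the modest flow of 0.5 mL/min delivers the full concentration to the fiber. Slow flow lengthens the rise time and can let dispersion flatten a short bolus. Here, however, each 30 s bolus contains 250 μL and spans 300 scans. Substantial dilution at the peak would require a mixing volume of roughly 100 μL or more, well above that expected with narrow tubing and a fiber positioned at its outlet. During each millisecond-scale sweep, diffusion extends only a few micrometres, and much of the signal comes from adsorbed analyte, so the plateau should depend only weakly on flow. Any remaining effect on current or pump noise is already included in the values measured for this setup.

The other consideration is using one concentration to infer the slope near zero. Adsorption eventually saturates, but approximate proportionality is reasonable at 1 μM and below. Mild saturation would make the low-concentration slope somewhat steeper and the calculated limit slightly conservative. Even a 20% steeper slope would only move it from 15 to 12.5 nM, which matters little for a figure labelled as an estimate.

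The values to report are a sensitivity of 40 nA/μM and an estimated detection limit of 15 nM at a signal-to-noise ratio of three. They should be identified as based on the 1 μM response of a 100 μm fiber in pH 3 phosphate/citrate, using this waveform at 400 V/s, 10 Hz and 0.5 mL/min.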